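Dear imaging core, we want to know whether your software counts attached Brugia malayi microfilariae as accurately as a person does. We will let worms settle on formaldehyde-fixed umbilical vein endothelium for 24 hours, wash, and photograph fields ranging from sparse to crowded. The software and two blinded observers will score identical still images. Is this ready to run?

Worms moving between counts would be the usual concern, but everyone is scoring the same photographs.

You are substituting treated cells for living ones, which misleads when the treatment shifts a baseline against which an effect is judged. Warming control yeast, for instance, can suppress their stress granules and so hide a mutant's defect. Fixation can similarly increase worm attachment tenfold or more. Experience varies between labs, so someone asking whether attachment needs cell activity should check fixed cells against live and verified azide-inactivated ones.

Your comparison, though, is between ways of counting one image. Any extra worms are there for software and observers alike, and you already cover a range of densities. Go ahead with the fixed monolayers, and plot the disagreement between automated and manual counts against worms per field.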